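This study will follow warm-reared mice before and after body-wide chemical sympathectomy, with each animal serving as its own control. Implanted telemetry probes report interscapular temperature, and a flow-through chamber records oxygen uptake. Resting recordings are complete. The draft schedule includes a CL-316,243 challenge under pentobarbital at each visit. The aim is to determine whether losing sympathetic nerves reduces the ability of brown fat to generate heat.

The primary analysis will use awake challenges at both visits. Pentobarbital may selectively suppress the response after sympathectomy, probably by limiting oxygen delivery, so pairing cannot cancel its effect. Mice will acclimate for about 90 minutes at 33 °C, receive saline to measure handling effects, settle for a fixed interval, and receive CL (1 mg/kg subcutaneously). We will compare sustained rises above baseline within animals, excluding injection spikes and checking activity. A decline will be attributed to brown fat only if ex vivo respirometry, depot mass, or thermogenic proteins also show impairment relative to untreated littermates.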